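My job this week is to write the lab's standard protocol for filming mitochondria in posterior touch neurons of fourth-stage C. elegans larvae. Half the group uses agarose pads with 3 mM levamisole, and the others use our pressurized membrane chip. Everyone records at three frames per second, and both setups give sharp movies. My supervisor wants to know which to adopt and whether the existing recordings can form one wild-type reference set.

Sharp movies do not tell me that transport is equivalent. I should expect about twice the moving fraction with levamisole, along with anterograde speeds roughly a quarter lower. A merged reference would therefore depend on who contributed the most movies, so I will keep the archives apart.

Those expectations rest on little evidence, and comparing pads with chips changes drug and mounting together. I need a third condition, levamisole inside the chip at our usual pressure. If it matches the pads, the drug is the cause. If it matches the untreated chip, I should investigate the mounting.

I will plan on about 15 larvae per condition, with the same axon segment and recording time. Movement will mean at least 0.6 μm over five frames, provided jitter stays below that and faint mitochondria show up equally well. Per-animal fractions go into an analysis of variance with corrected pairwise comparisons. Speed and flux each get their own analysis by direction.

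The protocol will specify the drug-free chip for baselines. Anyone needing levamisole must match dose and exposure across groups.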